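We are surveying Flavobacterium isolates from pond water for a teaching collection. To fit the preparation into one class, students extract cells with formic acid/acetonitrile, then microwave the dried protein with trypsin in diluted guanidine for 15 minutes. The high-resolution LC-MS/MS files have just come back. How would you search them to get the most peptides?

Allow five missed cleavages and peptides up to 6,000 Da, widening length and charge limits too. Such fast digests can contain mostly partly cut peptides, which the usual limit of two silently excludes. Expect roughly double to triple the identifications, though evidence across species is sparse.

Plot M = z × (m/z − 1.0073) for all fragmented precursors, including unassigned ones. Many exceeding 3,000 Da suggest incomplete cutting. Then compare limits two through five at 1% false discovery rate, going higher while counts grow, and adopt the smallest near the plateau.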